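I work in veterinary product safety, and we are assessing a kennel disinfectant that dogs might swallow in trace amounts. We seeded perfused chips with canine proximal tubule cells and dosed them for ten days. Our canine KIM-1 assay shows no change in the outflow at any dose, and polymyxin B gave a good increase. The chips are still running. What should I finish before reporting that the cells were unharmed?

Stain those chips now, controls included, with calcein AM, ethidium homodimer-1 and Hoechst. Compare percent viability, 100 × (nuclei − dead cells) / nuclei, with vehicle, using one value per chip. Also run LC–MS/MS on dosing medium, outflow and cell lysates, since tubing may have captured the disinfectant. Your claim needs both unchanged survival and proof of delivery.

In human chips, KIM-1 can respond to polymyxin B yet ignore another chemical at tenfold the level where cells start dying. Evidence is sparse and may not transfer to dogs, but your control likewise vouches only for polymyxin-type damage.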